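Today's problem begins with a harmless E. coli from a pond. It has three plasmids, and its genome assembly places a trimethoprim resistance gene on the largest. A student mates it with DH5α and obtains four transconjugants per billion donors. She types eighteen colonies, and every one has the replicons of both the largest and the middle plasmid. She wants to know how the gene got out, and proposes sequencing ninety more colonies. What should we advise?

Look at that frequency, four per billion. Below roughly 10^-7, selection may be catching rare rearrangements, and the recipient can determine which ones you recover. Even recA⁻ laboratory strains can disagree. Ninety more colonies would still tell her only about DH5α. Now, the evidence here is thin, laboratories differ, and the mechanism is unknown, so she must check it with her own donor.

First, and this matters most, she spreads her effort across three counterselectable recipients, say DH5α, HB101 and something outside K-12. She grows four independent donor cultures and mates each with all three.

Second, she types twenty to thirty colonies per recipient, taken across the matings, for the gene and every replicon. For a 95% chance of seeing a class of proportion p, she needs ln(0.05)/ln(1−p) independent colonies. That means twenty-nine for a one-in-ten class, within that recipient. She reports the strains separately and adds a fourth if they differ. Those proportions are not natural rates.

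Third, she compares digests or long reads with the donor's. Two replicons on one molecule mean fusion. A slightly bigger plasmid that has picked up the gene suggests transposition. And be careful with a lone replicon, because its helper may have stayed behind.

Fourth, she transforms each kind of product into one plasmid-free host and mates again, into a common recipient and the original one. If the frequency leaps, perhaps a millionfold, the slow step was probably making the product. If nothing moves, she suspects a helper. Dividing her first frequency by the conjugative plasmid's own transfer frequency gives a rough rearrangement frequency.

Finally, she tests the original resistance plasmid alone, with the suspected helper, and with a transfer-defective version of that helper. Transfer only with the intact helper demonstrates dependence. For every empty plate, she reports the detection limit.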